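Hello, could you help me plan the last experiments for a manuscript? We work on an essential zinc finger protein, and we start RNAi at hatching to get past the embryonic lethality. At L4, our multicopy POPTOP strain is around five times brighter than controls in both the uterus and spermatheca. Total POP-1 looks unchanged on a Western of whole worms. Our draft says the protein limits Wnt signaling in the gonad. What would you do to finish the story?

In those L4 tissues, multicopy POPTOP can get brighter when nuclei retain POP-1, even though signaling normally works by lowering POP-1 relative to SYS-1. Loss of LIT-1, which the pathway needs, increases fluorescence by a factor of two or three. Your protein could therefore be helping the pathway, and I would change the draft to say only that its depletion elevates the reporter.

Start by establishing how your array behaves, as reports from different labs disagree. Include sys-1 RNAi, which should leave about a tenth of the signal, and temperature-sensitive lit-1 animals shifted a day before imaging, which should gain signal. Express background-corrected values relative to matched controls, and let control variability define a real change.

Next, put your fragment and a pop-1 or sys-1 fragment in a single feeding construct. Expect the extra fluorescence to disappear, but don't take that as proof that endogenous targets follow it.

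Spend most of your effort on localization and fate. Your Western can hide a local change, so examine GFP::POP-1 and LIT-1::GFP directly in both gonadal tissues. Nuclear POP-1 accumulation with reduced LIT-1 would suggest defective export.

Then give mothers diluted RNAi, because starting at hatching can miss seam defects, and score the surviving offspring. Counts below 16 seam cells per side suggest unsignaled anterior fates, whereas roughly 35 to 45 suggest lost POP-1 repression. Also calculate the posterior/anterior ratio of nuclear GFP::POP-1 in seam sisters. Movement from around 0.75 toward 1 shows fading asymmetry. Counts need this context because excess LIT-1 lowers them too.

If you find POP-1 accumulation and seam cell loss, write that the protein probably restrains POP-1 and may promote signaling. If these tests give no clear support, make no pathway assignment. Either way, acknowledge that the seam is an indirect guide to the gonad, that brightness is only correlated with nuclear POP-1, and that increased SYS-1 remains possible.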